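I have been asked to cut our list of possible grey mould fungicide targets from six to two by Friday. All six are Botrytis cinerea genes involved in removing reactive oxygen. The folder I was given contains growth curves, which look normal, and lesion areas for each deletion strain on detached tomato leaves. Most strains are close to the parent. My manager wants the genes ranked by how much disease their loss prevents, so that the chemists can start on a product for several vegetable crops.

A quick ranking could discard good targets, because cut tomato leaves can mask these very defects. On Friday I will request more testing before anything is dropped. I need every strain run concurrently on attached bean, Nicotiana benthamiana and Arabidopsis, with tomato retained. I will scale lesions to the parent within host and run, fit strain × host, and rank by host if they interact. Next I will check whether burst-impaired Arabidopsis helps mutants proportionally more than the parent. Evidence on which hosts reveal most is slim, so I will also pilot our intended crops.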